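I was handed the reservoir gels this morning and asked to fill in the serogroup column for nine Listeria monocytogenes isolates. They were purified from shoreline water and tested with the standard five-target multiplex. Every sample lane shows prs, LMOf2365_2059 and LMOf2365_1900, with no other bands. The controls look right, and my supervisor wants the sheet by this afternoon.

Water isolates make me pause when they show only prs and LMOf2365_2059. That apparent 1/2b pattern can come from 4b lacking LMOf2365_1900, or from 1/2a that lost lmo0737 and gained LMOf2365_2059, so it needs sequence-based relatedness or full O and H serology.

Here, though, LMOf2365_1900 is present in every lane. None of my isolates has the ambiguous pattern, and I have no reason to order extra tests. I will read the key as usual and enter all nine as PCR serogroup IVb, which covers 4b, 4d and 4e.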